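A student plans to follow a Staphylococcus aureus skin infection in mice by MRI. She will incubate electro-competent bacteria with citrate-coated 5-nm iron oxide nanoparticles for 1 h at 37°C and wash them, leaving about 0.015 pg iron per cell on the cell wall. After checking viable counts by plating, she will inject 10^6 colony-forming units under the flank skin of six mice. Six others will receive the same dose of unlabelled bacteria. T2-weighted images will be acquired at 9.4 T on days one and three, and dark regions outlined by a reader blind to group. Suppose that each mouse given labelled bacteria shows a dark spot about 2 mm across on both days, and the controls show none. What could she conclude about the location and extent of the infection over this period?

The images report iron, so the question is how faithfully iron follows living bacteria. The inoculum carries about 15 ng. Within a 2 mm sphere, this is roughly 60 µM iron, plausibly visible at 9.4 T. The blank controls argue against needle injury or infection alone causing the darkness.

Bacteria make no new label as they divide. Dilution need not erase the spot, because descendants that stay together retain the same total iron. However, five to ten divisions, feasible within a day or so, reduce the average load roughly 30- to 1,000-fold. Descendants invading neighbouring tissue could therefore be invisible.

Iron also outlasts its carriers. Neutrophils and macrophages will ingest many bacteria, and particles in phagocytes or debris can remain dark well beyond three days. A cleared, a stable and a spreading infection could all leave the same spot, whose size also depends on magnetic field distortion around the iron.

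She could conclude that the label marks the inoculation site and that detectable iron remains there through day three. She could not conclude that the infection is 2 mm across, has stayed confined or is still alive. That requires colony counts from the spot and surrounding tissue, with Gram and Prussian blue staining on matched sections at both times.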